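Take an interaction out of its membrane setting and it may lose support that nobody thought to count. That links today's two readings. The protease matriptase, mutated so that it can't be cleaved into its mature form, appears dead when its partner prostasin is added in solution. With prostasin anchored in the membrane it signals well, probably because confinement together offsets its weakness.

The other reading concerns bacterial Tat transport. Vesicles made from the transporter's proteins and ordinary lipids carry essentially no cargo, even when energised. They need MPIase, a glycolipid of the native membrane that probably brings cargo in. Both pared-down systems hide a real ability.

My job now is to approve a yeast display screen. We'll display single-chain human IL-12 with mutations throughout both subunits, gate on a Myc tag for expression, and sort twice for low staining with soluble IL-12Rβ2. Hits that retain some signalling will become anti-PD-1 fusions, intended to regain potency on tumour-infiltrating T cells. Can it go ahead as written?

The soluble chain reminds me of the soluble prostasin, and IL-12Rβ1 is as absent as the glycolipid. Dim clones could still bind T cells, probably through intact p40. Since I'm collecting the apparent failures, I'd actually enrich for them. A p35 mutant of that kind gains almost nothing from PD-1 targeting. I can't know that all our hits would, but I could also be discarding useful p40 mutants.

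The deciding criterion must be lost binding to cells with the complete receptor. I'll recover p40 interface variants too, and express candidates as tagged soluble proteins without the antibody. We'll titrate them beside wild type, from 10 pM to 1 µM, on cells with both chains, subtracting receptor-negative staining. Poor binders that still signal at high doses will proceed to matched targeted and control fusions.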